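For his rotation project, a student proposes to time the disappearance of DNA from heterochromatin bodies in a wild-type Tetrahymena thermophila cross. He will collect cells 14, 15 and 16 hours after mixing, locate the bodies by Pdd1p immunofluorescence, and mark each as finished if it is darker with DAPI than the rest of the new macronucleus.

This rule would declare bodies finished too early. During those hours they stain faintly with DAPI even while DNA remains inside. He should assess every Pdd1p focus with an anti-DNA antibody, which labels such bodies brightly, and confirm that the signal goes away with DNase or without that antibody. FISH for the eliminated element Tlr1 at 14 hours will provide supporting evidence. His graph should show relative staining, since neither label is an established gauge of DNA concentration here. Approve the time course once antibody scoring replaces the darkness rule.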